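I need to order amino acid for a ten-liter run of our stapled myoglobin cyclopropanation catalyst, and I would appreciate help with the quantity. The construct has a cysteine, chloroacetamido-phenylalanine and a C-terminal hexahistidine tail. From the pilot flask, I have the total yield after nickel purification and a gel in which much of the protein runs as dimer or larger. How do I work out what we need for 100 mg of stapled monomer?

The usual calculation multiplies pilot yield by monomer fraction and scales up, but it treats those oligomers as an unavoidable cost of your staple. They may instead come from using the tag and nickel column, so you could be budgeting for a preventable loss.

Run another pilot before ordering, with a TAA codon ending translation before the histidines. Prepare the lysate at pH 6.0 in 20 mM potassium phosphate and 10 mM NaCl. Recover the myoglobin from SP Sepharose with salt rising to 500 mM, screening out truncated chains. After concentrating on a 10 kDa filter, let it react overnight around pH 8.5. Change to 50 mM potassium phosphate, pH 7.0, and use Superdex 75 if necessary, as some designs still carry roughly a quarter dimer.

Confirm that the monomer has lost 36 Da and remains stable and catalytically active. Divide 100 mg by its recovered yield per liter, then multiply by your amino acid dose per liter.

The benefit is not well quantified, so let your two pilots show whether recovery actually improves.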